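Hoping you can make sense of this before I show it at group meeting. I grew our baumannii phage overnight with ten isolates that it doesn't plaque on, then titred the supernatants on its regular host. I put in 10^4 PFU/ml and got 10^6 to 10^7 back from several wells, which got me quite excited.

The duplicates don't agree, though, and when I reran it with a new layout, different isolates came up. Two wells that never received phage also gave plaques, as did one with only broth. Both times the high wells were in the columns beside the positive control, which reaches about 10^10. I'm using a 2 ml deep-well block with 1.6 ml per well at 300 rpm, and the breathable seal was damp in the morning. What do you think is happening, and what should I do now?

This is almost certainly cross-contamination from the positive control, so don't present it as host range yet. The hits follow position, your phage-free wells have plaques, and the damp seal suggests splashing. Just 1 µl of a 10^10 lysate gives a neighbouring well about 6 × 10^6 PFU/ml.

The experiment is worth doing, since baumannii phages can replicate in broth on strains they don't plaque on. I'd repeat it this way:

- Use separate 50 ml tubes with 5 ml cultures, in duplicate, starting from fresh colonies and broth. If you need the block, drop to 0.5 to 0.8 ml per well and grow the positive control elsewhere.
- Include each isolate without phage, broth alone, and phage in broth as your baseline.
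- Use filter tips and handle the positive control last. Spin any block before peeling the seal, since that can also spread droplets.
- Titre at the start and end, and look for at least a tenfold rise in both duplicates. If it's borderline, make two daily 1:100 transfers and titre on day three, when unreplicated input will be diluted below detection.

To confirm splashing, shake a dummy block at your old settings with strong dye in the control wells and water elsewhere. If blanks still give plaques in tubes, check your diluent, pipettes and indicator culture.

For group meeting, show both plate maps coloured by titre. Any real amplification could be hidden by the carryover, so those ten isolates remain an open question.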